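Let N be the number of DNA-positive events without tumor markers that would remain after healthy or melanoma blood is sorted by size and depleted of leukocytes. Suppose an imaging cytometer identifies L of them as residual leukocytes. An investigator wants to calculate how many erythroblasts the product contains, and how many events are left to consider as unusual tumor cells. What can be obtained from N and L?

Follow what each step selects. The sorter keeps sufficiently large objects, the magnet removes those carrying leukocyte antigens, and the dye reveals DNA. None requires an intact cell. A bare nucleus could therefore pass through all three, or arise from breakage along the way. The total needs a term for it:

N = B + L + E + M + U.

Here B is bare nuclei, E erythroblasts, M megakaryocytes and U unassigned events. Taking N − L as the erythroblast count overstates it by B + M + U. That error is large, because in these bloods on the monolithic CTC-iChip, B is the biggest term, roughly N/2.

One equation cannot separate four unknowns, so each named class needs a positive stain. Measure B with concanavalin A, L with CD45/CD16, E with glycophorin A, and M with continuous CD41 plus matching brightfield morphology. Require each to be negative for the other three stains, which prevents double counting.

Score B first, read E directly from its gate, and carry only U = N − B − L − E − M forward for examination as possible tumor cells.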